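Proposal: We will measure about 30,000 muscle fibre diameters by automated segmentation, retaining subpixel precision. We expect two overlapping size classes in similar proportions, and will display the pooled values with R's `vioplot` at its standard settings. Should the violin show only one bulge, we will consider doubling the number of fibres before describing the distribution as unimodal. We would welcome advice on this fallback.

Review: Both attempts would pass the data through the same automatic smoother. When a method blends neighbouring values too widely, adjacent peaks fuse, and supplying more observations is an unreliable way to separate them.

Your overlapping fibre classes are exposed to this. Default `vioplot` can give one bulge for equal groups about 2.5 within-group SD apart, probably through oversmoothing, when 30,000 points are already enough for other methods to find both. You could section twice the tissue and still dismiss a real class.

Please make reanalysis the next step, since the bulge by itself cannot establish unimodality. Run `diptest::dip.test` on the existing diameters, and redraw them with `DataVisualizations::MDplot` and `geom_violin`. Also overlay a Gaussian centred on the median, with SD equal to IQR/1.349. Shoulders or a flattened top would suggest a mixture without proving it. If these all show nothing, report "no evidence of multimodality".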